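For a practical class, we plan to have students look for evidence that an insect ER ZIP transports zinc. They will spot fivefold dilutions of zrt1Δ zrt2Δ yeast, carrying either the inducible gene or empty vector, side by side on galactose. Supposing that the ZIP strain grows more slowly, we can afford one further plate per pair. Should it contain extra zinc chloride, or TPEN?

Slow growth on galactose itself needn't concern you, because both strains share the plate. The harder matter is that your signal is sickness. Sick cells often tolerate any second insult badly, so making them worse says little about their first problem, whereas curing them narrows the possibilities.

Your ZIP could burden protein production, drain the ER of zinc, or oversupply the cytosol. On limited evidence, the last is probably how such a protein can slow even an uptake mutant. Extra zinc would then deepen the defect, but students couldn't distinguish that from metal stress on top of an expression burden.

Choose TPEN, which chelates zinc inside cells. Taking zinc from a zinc-poor strain shouldn't relieve a general burden, so rescue is informative. Try 20 µM beforehand, and use less if the vector strain falters. Have students compare the ZIP spots with those on plain galactose, accepting only an actual gain in growth and not merely a smaller difference from the control. If they see one, they should write "consistent with zinc transport into the cytosol."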